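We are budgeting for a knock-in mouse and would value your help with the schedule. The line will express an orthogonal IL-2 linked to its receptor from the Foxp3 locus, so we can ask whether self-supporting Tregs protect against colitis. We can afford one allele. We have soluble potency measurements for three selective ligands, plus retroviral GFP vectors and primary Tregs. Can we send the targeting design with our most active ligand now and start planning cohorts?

Soluble potency measurements can put ligands in the opposite order from their performance as fusions. In cultured mouse Tregs, one weak orthogonal IL-2 sustains cells when tethered, whereas a much stronger variant leaves them close to starved. If your only allele behaved like the latter, a negative colitis result would say little about self-supporting Tregs.

Schedule a retroviral screen first. Weaker does not necessarily win, so build all three ligands on a common set of several linkers. Remove cytokine from cultures containing both GFP-positive and GFP-negative cells, with receptor-only, starved and fed controls. Rank constructs by the GFP-positive share on day five divided by the share on day one. A single phospho-STAT5 result cannot replace this, but do stain the GFP-negative cells and reject fusions that activate them. Confirm support by Bcl-2 and dye dilution, and check that responses to native cytokines remain.

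Whether the culture ranking holds in animals is unsettled, so measure Treg persistence in your cohorts. Hold the targeting order until the screen identifies your allele.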